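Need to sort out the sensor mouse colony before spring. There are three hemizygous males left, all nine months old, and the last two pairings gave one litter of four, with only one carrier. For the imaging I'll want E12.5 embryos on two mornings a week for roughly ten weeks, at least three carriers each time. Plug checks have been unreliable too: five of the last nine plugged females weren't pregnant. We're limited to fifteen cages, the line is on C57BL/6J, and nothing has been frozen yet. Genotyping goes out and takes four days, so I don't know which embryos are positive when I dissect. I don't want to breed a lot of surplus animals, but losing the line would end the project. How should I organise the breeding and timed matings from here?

Secure the line first, then breed young studs, allowing three to four months.

1. Give each male two 8-week-old C57BL/6J females now. Book sperm freezing from two males, with IVF if there are no pregnancies within a month.
2. Aim for three breeding cages, six singly housed carrier studs and six for females and weanlings. Buy females in batches to limit surplus.
3. Pair five or six females in proestrus or oestrus overnight, 13 days before each session. Aim for two litters, since one misses three carriers about a quarter of the time.
4. Weigh at plugging and E10.5. A gain above 2 g usually means pregnancy, and non-pregnant females can be reused.
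5. Screen embryos by fluorescence against wild-type littermates, confirming by PCR afterwards.

If a mixed background is acceptable, CD-1 mothers usually make one litter enough.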